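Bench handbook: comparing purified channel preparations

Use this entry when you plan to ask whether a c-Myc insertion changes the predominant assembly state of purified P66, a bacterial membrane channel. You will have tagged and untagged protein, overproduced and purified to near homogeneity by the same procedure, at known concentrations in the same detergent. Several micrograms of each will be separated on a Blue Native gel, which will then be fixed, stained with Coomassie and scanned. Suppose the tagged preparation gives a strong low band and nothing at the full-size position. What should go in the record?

Read this gel in the ordinary way. Missing native bands are misleading when an antibody fails to report a form that is present. That happens on blots of overproduced P66, where polyclonal antiserum misses one c-Myc mutant's full-size complex and anti-tag antibody misses a different variant.

Here, purified protein is stained directly. The dye needs no antibody binding site, and a form too scarce to stain cannot be the predominant one beside a strong band. Antibody probing would therefore add nothing to this decision.

1. Spin both preparations and load equal masses from the supernatants. Insoluble material will not enter the gel, and unequal concentrations can shift the balance between assembled and separate subunits.

2. Keep the samples cold, with matching detergent and sample buffer. Do not heat them or add SDS, because either treatment can separate the subunits.

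3. Run the samples in neighboring lanes of a 4–16% gel with native markers. Use the untagged complex as the full-size reference, since bound detergent and dye make masses estimated from soluble markers approximate.

4. Fix, stain and destain the gel, then scan it without saturating the bands. This keeps intensity a reasonable guide to the amount of protein.

5. Subtract background and divide each band's intensity by the total for its lane. The result estimates the share of protein in each form, which is the quantity you set out to compare.

6. State the conclusion for the material you examined. If the untagged protein runs at full size and the tagged protein runs low, record that the insertion impairs assembly or stability of the purified complex in this detergent, and label the preparation as predominantly the smaller form.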